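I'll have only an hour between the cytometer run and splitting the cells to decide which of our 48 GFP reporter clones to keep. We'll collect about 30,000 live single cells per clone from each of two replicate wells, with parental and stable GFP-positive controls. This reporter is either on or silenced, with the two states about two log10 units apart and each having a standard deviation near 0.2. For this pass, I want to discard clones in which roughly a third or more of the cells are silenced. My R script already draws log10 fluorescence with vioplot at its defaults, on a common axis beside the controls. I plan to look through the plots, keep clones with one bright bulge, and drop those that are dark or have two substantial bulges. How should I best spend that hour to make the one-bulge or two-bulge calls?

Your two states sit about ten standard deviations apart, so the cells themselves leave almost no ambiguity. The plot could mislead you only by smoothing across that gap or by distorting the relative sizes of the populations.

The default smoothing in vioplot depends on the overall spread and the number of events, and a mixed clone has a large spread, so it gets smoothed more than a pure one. Its bulges may therefore look considerably broader than the underlying populations. That would be a real problem for states about half a log unit apart, where a single bulge could conceal two groups. Your gap is two full units. Even if smoothing tripled each peak's standard deviation from 0.2 to 0.6, the centers would be more than three of those deviations apart, and a clone that is one third silenced would still show two bulges.

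Relative size is safe too, because both states have about the same spread and receive the same smoothing within a violin. One third silenced means a dark bulge roughly half the width of the bright one. A wholly silenced clone gives one bulge, but at the level of the parental control.

I would go ahead with the default plots. Read each clone with its two replicate wells and the controls in view, which at thirty seconds apiece takes about 25 minutes. Keep those with a dominant bright bulge, drop those that are dark or substantially divided, and then split your cells.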